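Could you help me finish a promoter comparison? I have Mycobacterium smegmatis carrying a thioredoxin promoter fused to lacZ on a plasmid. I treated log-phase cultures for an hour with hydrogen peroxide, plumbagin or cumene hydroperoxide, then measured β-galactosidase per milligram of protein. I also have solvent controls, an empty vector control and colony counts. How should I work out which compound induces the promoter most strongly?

Base the ranking on mRNA. Oxidants can inactivate β-galactosidase and may slow translation, each to a different extent, so your best inducer could give the smallest activity ratio. None of your controls would show this.

1. Repeat the treatments with at least three independent cultures, taking RNA and extract from each flask.
2. Measure lacZ, the native transcript and 16S rRNA by quantitative RT-PCR. Confirm that 16S stays steady, and include reactions without reverse transcriptase to catch plasmid DNA.
3. Calculate ΔCt = Ct(target) − Ct(16S). With near-perfect amplification, fold induction is 2^(ΔCt control − ΔCt treated).
4. Incubate extract from untreated, LacZ-expressing cells with each dose or its solvent for an hour, then compare activities. Include oxidant-only blanks, and withhold reducing agents until the assay.
5. Treat cells carrying a constitutive fusion identically, looking for activity that falls relative to lacZ mRNA.

Evidence on which doses harm the enzyme is thin, so trust your activities only where steps 4 and 5 both show no loss beyond replicate scatter. Report both readouts, and follow mRNA when they disagree.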